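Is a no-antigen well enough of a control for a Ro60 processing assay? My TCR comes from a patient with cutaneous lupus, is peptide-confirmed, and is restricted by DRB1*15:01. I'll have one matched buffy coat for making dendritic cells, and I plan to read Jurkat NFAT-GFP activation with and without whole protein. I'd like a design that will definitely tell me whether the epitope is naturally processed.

Unloaded monocyte-derived dendritic cells can strongly activate a Ro60 reporter through HLA-DR. Two equally bright wells would therefore be no evidence of poor processing.

Split your buffy coat so that you can test 50,000 reporters overnight against 300,000 PBMCs, 50,000 monocytes or 50,000 dendritic cells. Leave some of each unloaded. Give the rest Ro60 preincubated for at least an hour with high-titer anti-Ro60 IgG, at final concentrations of 2 and 20 µg/mL respectively. Control for loading with an irrelevant complex and Ro60 plus healthy IgG, and compare anti-HLA-DR with isotype at 10 µg/mL throughout. Processing shows as a blockable increase over controls on cells that are silent without antigen. Prefer the dendritic cells if they qualify.

Will that definitely settle it? No. All three preparations can present complexed Ro60, but a lower baseline on the weaker two isn't guaranteed. Your unloaded wells will show whether you have one. If every preparation gives a high, blockable background, hold on to the TCR, record processing as undecided, and get a second matched buffy coat.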